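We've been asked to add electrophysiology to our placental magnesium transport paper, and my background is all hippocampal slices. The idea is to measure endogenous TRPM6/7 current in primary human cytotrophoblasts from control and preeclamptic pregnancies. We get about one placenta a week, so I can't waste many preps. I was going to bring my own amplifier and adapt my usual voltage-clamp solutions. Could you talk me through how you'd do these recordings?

Your amplifier is fine, but make a dedicated internal, because the MgATP in most slice recipes suppresses these currents. I'd use (mM) 120 caesium methanesulfonate, 8 NaCl, 10 EGTA, 5 EDTA and 10 HEPES, pH 7.2, without magnesium, ATP, GTP, QX-314 or spermine. For the bath, use 140 NaCl, 5 CsCl, 1 CaCl2, 10 HEPES and 10 glucose, pH 7.4.

Practise on BeWo or HEK293 cells before spending a placenta. Then isolate cytotrophoblasts by trypsin/DNase digestion and Percoll, plate sparsely on coverslips, and patch single cells at a fixed time, around 12 to 24 hours, before much fusion occurs. Check purity with cytokeratin 7, and freeze spare cells as insurance.

With 3 to 5 megaohm pipettes, hold at 0 mV and ramp from -100 to +100 mV every two seconds. Expect an outwardly rectifying current reversing near zero and growing over five to ten minutes. Report plateau minus break-in current at +80 mV in pA/pF. Confirm identity with 10 µM NS8593 and a few cells dialysed with 3 mM free magnesium. Neither separates TRPM6 from TRPM7, so add expression data.

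Aim for six to eight cells per placenta and initially six placentas per group, analysed by placenta and matched for gestation and delivery mode where possible. Record magnesium sulfate treatment, since it could confound the preeclampsia comparison.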